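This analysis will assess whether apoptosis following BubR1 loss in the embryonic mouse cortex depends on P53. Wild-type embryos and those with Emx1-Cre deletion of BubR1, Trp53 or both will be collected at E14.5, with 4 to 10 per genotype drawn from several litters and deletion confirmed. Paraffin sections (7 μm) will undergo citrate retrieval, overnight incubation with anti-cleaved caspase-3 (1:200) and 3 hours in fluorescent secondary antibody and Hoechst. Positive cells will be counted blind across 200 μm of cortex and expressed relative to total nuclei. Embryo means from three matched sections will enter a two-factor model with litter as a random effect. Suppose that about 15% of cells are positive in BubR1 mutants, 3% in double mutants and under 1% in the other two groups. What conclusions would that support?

We can start by drawing the four bars. With P53 present, losing BubR1 adds roughly 14 to 15 percentage points of positive cells over baseline. Without P53, it adds roughly 2 to 3. Trp53 deletion alone leaves the signal low, so the contrast we care about is the interaction, and it amounts to removing about 80 to 85% of the excess. Dividing by total nuclei accounts for a thinner mutant cortex having fewer cells.

We should ask whether cleaved caspase-3 fairly represents cells that go on to die. It captures a window in the process, so late corpses can lose the signal and occasional positive cells can recover. To explain a fivefold drop with no change in apoptosis, though, P53 deletion would have to shorten that window about fivefold, or make most positive cells in the single mutant survive. Neither is likely. P53 acts mainly upstream of mitochondrial permeabilisation, governing whether cells commit, and strong executioner caspase activation usually ends in death. Clearance could lag in the heavily affected cortex and inflate its count somewhat, which would alter our exact percentage without reversing the reading.

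We might also wonder whether P53 loss just postpones death. Emx1-Cre becomes active around E10.5, so by E14.5 the cells have had several divisions in which to missegregate chromosomes and respond. A brief lag is therefore a poor explanation, although damaged survivors could still die later.

Provided the interaction holds across embryos, we can conclude that most apoptosis following BubR1 loss in the E14.5 cortex depends on P53. The remaining 3%, if reliably above the Trp53-only control, supports a smaller P53-independent component. We would report an approximately 80% reduction in the cleaved caspase-3-positive fraction. That does not measure cumulative cell loss, or show that the spared cells are normal or that cortical size is restored.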